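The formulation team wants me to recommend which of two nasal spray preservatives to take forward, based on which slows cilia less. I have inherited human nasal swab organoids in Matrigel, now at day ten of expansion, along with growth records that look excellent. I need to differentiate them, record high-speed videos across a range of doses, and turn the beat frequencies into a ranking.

I cannot rank anything without plentiful baseline beating. Even thriving nasal organoids are mostly solid, and differentiating them immediately can yield few motile cilia. I will give them four days in growth-factor-free Advanced DMEM/F-12, without inhibitors, refreshing midway. After confirming enlarged lumens, I will allow 6–10 days in complete PneumaCult-ALI plus 10 µM DAPT, then dose at one fixed age. This does not help in every lab, and its effect on beat frequency is unknown, so I will first check beating fraction and baseline frequency against directly switched wells.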